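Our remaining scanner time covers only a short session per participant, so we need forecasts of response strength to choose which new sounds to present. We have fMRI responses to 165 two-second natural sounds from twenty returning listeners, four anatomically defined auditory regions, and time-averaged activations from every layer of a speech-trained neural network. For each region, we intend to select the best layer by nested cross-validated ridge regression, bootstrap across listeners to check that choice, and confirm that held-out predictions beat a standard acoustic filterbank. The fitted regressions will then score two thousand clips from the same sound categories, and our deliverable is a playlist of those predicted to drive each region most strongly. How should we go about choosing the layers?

With 165 sounds and probably hundreds or thousands of activations per layer, an unpenalized regression would overfit badly. Ridge shrinkage limits this, and nesting keeps the choice of layer and penalty apart from the sounds used to judge performance. For an illustrative held-out correlation of 0.6, the standard error is about 0.64 divided by the square root of 165, or 0.05. That is precise enough to tell a useful predictor from a useless one.

Neighbouring layers may differ by only 0.01 or 0.02, so the winner could be partly a matter of chance. This would matter for a claim that a region corresponds to a particular stage of the network. For a playlist, the expected gain scales roughly with predictive correlation, so choosing a layer at 0.58 over one at 0.60 costs about three percent of that gain. The listener bootstrap will show whether a few people drive the choice, and the same people are returning to the scanner.

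Picking the highest of two thousand scores also picks some favourable errors, but the selection still pays. The top hundred clips average about two standard deviations above the mean prediction. At a correlation of 0.6, their true responses should average roughly 1.2 standard deviations above that of a typical clip, which is a substantial benefit in a short session.

Transfer to the new clips looks similarly safe. They come from the same categories, so held-out sounds are a reasonable guide to performance on them. Speech training and time averaging may discard some relevant information, but any such loss already appears in the held-out scores and the filterbank comparison. Time averaging also suits two-second sounds, because the haemodynamic response blurs events over several seconds.

The design fits the deliverable, and there is good reason for confidence in it. Go ahead as planned, choosing each region's layer by nested cross-validation, running the bootstrap and filterbank comparison, and ranking the clips with the fitted regressions.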